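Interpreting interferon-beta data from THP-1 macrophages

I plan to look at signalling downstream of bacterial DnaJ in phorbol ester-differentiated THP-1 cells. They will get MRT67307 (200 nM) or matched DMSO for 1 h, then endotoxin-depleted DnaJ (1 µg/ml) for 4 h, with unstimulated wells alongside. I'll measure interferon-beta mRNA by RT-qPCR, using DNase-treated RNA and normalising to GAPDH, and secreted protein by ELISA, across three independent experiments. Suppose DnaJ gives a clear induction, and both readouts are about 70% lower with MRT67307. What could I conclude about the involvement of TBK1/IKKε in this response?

Your inhibitor dose is the useful place to start. MRT67307 inhibits purified TBK1 at roughly 20 nM and IKKε at roughly 160 nM, but it competes with millimolar ATP inside cells, where 1–2 µM is commonly used. At 200 nM you should expect partial inhibition, probably weighted towards TBK1, and a 70% fall fits that. An hour is reasonable for entry, and the drug will not run out: a millilitre contains about 10¹⁴ molecules, against very roughly 10¹¹ target kinases in a million cells.

Could the fall simply reflect damaged macrophages? To explain the ELISA that way, about 70% of their secretory capacity would have to disappear within five hours, at a fraction of the usual working dose. Cell loss would also remove GAPDH along with interferon-beta RNA, so it would not readily produce the same fall in the normalised ratio. A general transcriptional shutdown could lower a short-lived transcript faster than GAPDH, but that is improbable with this mild exposure. Similar RNA yields and raw GAPDH Ct values would add reassurance.

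The compound also inhibits ULK1/2 and several AMPK-related kinases, some at comparable biochemical potency, so a low dose does not guarantee selectivity. However, those targets would have to account for most of the loss, whereas TBK1/IKKε directly phosphorylate IRF3 to drive this gene. The intended targets are much the likelier explanation.

You could reasonably conclude that TBK1/IKKε activity contributes substantially to interferon-beta induction by your DnaJ preparation, with the effect already evident at the mRNA level. This is pharmacological evidence, and it does not separate the two kinases. Nor does the remaining 30% demonstrate an independent pathway, since incomplete inhibition could easily account for it. Reduced IRF3 phosphorylation or a knockdown would strengthen the assignment.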